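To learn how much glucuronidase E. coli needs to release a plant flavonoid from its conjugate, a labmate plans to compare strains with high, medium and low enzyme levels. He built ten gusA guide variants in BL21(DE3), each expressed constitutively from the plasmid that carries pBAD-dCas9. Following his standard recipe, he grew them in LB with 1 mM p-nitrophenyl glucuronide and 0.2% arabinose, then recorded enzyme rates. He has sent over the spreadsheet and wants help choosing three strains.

The usual choice would rest on each rate relative to an arabinose-matched control, but 0.2% arabinose can suppress gusA in every strain, leaving too little range to define three levels. He should make arabinose-free LB his standard medium, since promoter leak alone can supply enough dCas9 to cut activity around a hundredfold. To confirm this for his plasmid, he should check that a no-guide strain responds strongly to glucuronide while his likeliest strong guide stays near baseline. He can then rerank the variants, pick three, and omit arabinose from the flavonoid experiment too.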